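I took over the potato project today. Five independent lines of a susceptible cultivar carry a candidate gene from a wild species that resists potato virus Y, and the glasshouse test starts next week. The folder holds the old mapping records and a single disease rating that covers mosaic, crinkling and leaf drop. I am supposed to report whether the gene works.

What would success look like with just one gene? I should check whether progeny carrying the locus were sicker than the wild parent. If so, I can hardly demand spotless transgenics. They could have a tenth of the virus and no mosaic, yet crinkle enough to earn a bad overall rating.

So I will replace that rating with three, one per symptom, from 1 for absent to 5 for severe throughout, with no total. Someone else can code the pots. I need about ten plants per line, mocks of each, and early, middle and late readings in case protection fades.

My benchmark is the empty-vector cultivar. Each symptom gets its own Mann–Whitney comparison, adjusted for multiple testing. This is an RNA virus, so I will use RT-qPCR on young leaves and divide control load by line load.

I have no evidence that potato symptoms will separate, so I will plot each against load and commit to the responsive one before repeating. If independent lines again show less virus and that symptom eases, I will report resistance, calling it incomplete if others linger.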